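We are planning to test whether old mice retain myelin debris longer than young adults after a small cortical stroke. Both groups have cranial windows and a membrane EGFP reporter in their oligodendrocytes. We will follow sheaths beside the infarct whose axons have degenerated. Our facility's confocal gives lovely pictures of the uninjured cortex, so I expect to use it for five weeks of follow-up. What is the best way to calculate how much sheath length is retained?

Ordinarily you would sum the visible confocal fragments, but that probably undercounts retained myelin. After axon loss, fragments can remain attached by membrane too dim for confocal detection.

Switch to two-photon imaging at 920 nm, starting before the stroke, and optimize detection on already degenerating sheaths. Keep faint attachments in your trace, discounting only end shortening and empty gaps above a working cutoff of roughly 1.5 µm. Retention is 100 × current length / baseline length.

The evidence is limited, so compare both microscopes on damaged and healthy sheaths in a single session.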